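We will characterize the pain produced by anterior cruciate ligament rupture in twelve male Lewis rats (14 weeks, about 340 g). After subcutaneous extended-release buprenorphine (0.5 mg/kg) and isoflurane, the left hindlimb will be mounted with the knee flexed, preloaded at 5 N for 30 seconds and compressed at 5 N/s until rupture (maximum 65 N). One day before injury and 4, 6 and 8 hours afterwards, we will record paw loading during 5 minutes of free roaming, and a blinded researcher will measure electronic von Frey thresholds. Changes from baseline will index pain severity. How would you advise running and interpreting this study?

If I imagine this study wrongly concluding that ligament rupture causes little pain, with clean baselines, confirmed ruptures and sound blinding, I have to look for something present at every later measurement but absent at baseline. That is the buprenorphine. Extended-release formulations are designed to act for roughly two to three days, so the 4, 6 and 8 hour readings all fall within active analgesia.

Would the effect be large enough to matter? I think so, because reducing guarding and mechanical sensitivity is the very purpose of this dose. Withdrawal thresholds could stay at baseline or even rise, and paw loading could look more normal than the injury warrants. Sedation or altered locomotion could further distort free roaming, and changing drug levels could resemble a pain time course. Any remaining asymmetry might reflect either breakthrough pain or an unstable knee.

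I also wonder whether the anaesthetic, mounting and preload could leave lasting changes of their own. Brief isoflurane should have largely worn off by four hours, and 5 N is small beside the rupture load, so I expect little from either. Effects weeks later would not touch these measurements anyway.

As planned, I would expect blunted or absent hypersensitivity, and I would report the results as behaviour after rupture under buprenorphine, since they cannot index the injury's full pain severity. I would keep the analgesia and add shams receiving the same drug, anaesthesia, mounting and preload, while testing both hind paws. That would reveal the drug's own effects and any breakthrough pain, although it cannot recover the pain that was suppressed. To characterize pain without that cover, I would add sessions after the drug wanes, at roughly days 5, 7 and 14. If the first eight hours are essential, they require a different, ethically approved analgesic plan with explicit rescue criteria.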